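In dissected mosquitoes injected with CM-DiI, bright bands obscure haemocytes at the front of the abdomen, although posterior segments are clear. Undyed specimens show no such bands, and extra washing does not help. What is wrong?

Most likely, the bands are flight muscle disrupted during dissection. CM-DiI is selective for haemocytes in the intact mosquito, but torn fibres take it up and hide cells in the thorax and first abdominal segment. Washing will not remove dye from their membranes, and fixing first may not prevent it. Clear undyed specimens argue against autofluorescence, provided they were fixed and imaged identically.

Look through the bands at high magnification, using transmitted light and a nuclear stain, to separate these possibilities:

1. Striated fibres near the cut suggest flight muscle. Trimming damages more fibres, so count this region before cutting. Chill the labelled mosquito, restrain it dorsal side up with the wings aside and the thorax uncompressed, and focus through the cuticle. Deep cells or those under dark cuticle may still be missed. Dissection remains fine further back, with the abdomen mounted flat and unscraped.
2. Smooth bands following undamaged muscle or fat body suggest local overloading. Inject slowly and shallowly into the lateral thorax, aiming away from the abdomen. Start with about 0.2 µl of 75 µM dye, or halve your dose if you already use that, and allow 20 minutes in the living mosquito for circulation.
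3. Grainy bands without nuclei suggest precipitate lodged in segmental folds. Dilute the dye into PBS immediately before use, make small batches and replace any needle that clogs. A drop of the mix on a slide will reveal particles.

The quickest test is to count the first segment in a few intact mosquitoes, then dissect and recount them. New bands and fewer visible cells point to the dissection. If the bands are there beforehand, inject a few through the posterior abdomen and a few at your usual site, using the same fresh mix. If the bands follow the needle, delivery is the cause. If they vanish in both groups, the old mix was responsible. Check that posterior haemocyte counts hold up if you reduce the dye.

For existing slides, confocal sections may separate cells from the bands, though anterior counts may still be low. Otherwise, score the same clear segments in every group and record obscured ones as missing. If the bands persist, injected fluorescent beads are a fallback, though they mark only phagocytic cells and can alter their distribution.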